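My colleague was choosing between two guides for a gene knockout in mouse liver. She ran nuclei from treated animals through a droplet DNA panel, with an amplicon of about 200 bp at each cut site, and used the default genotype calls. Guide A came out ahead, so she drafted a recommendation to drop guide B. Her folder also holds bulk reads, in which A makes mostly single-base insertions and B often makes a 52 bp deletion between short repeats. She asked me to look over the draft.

This ranking could discard the better guide by confusing what was detected with what was edited. Guide B's deletion spares the primer sites but shrinks the product to about 148 bp. In droplet panels, deletions over roughly 40 bp that leave less than about 170 bp can be heavily undercounted, possibly because too few reads survive to support a call. Guide A's insertions carry no such risk.

She should calculate E × (1 − L) for each guide, where E is bulk editing and L is the long-deletion share of edited reads. Until the amplicons are validated, that small-indel frequency is the reading to expect. If half of B's edits are long deletions, B could appear only half as active as it is.

The effect is not widely documented, and bulk PCR is imperfect too, so she should check it directly. I would compare indel-length histograms from the same nuclei preparation, then search the raw reads, including those from uncalled nuclei, for the deletion junction. If only long deletions are depleted, the droplet calls should not decide between these guides.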